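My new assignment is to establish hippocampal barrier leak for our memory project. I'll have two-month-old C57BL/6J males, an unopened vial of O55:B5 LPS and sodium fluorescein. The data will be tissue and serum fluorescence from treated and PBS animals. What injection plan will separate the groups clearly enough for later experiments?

I shouldn't assume that some single dose will be just right. One evening injection may barely raise uptake at 3 mg/kg yet kill mice at 5 mg/kg. Two evening doses of 2 mg/kg produce hippocampal leak, and deaths appear uncommon, although that evidence is thin.

Labs don't all get the same result, so my first cohort will be a small comparison under our approved humane endpoints. One group gets 4 mg/kg once, another gets 2 mg/kg twice a day apart, and each has PBS controls. I'll inject intraperitoneally under red light an hour after lights-off, using first-day weights throughout.

Twenty-four hours after the last dose, I'll record survival and give 100 µL of 100 mg/mL fluorescein subcutaneously. Anesthesia, serum collection, perfusion and dissection follow 45 minutes later. Uptake is fluorescein per gram of hippocampus divided by fluorescein per microliter of serum.

Clear, survivable leak from one injection means I keep it. Failure of both sends me to check lighting, LPS potency and the assay. If only two doses succeed, they become our protocol.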